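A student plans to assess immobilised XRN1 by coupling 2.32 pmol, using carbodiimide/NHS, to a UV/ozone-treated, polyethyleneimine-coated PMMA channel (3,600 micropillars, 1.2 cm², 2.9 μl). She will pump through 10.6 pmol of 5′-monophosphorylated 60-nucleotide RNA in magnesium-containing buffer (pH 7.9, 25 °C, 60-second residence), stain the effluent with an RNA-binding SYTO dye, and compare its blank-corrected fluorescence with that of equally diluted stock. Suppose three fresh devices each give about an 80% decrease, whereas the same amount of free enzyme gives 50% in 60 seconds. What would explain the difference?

The dye reports how much stainable RNA reaches the collection tube. In the free-enzyme reaction, RNA stays in the sample, so a decrease reasonably reflects digestion. In the device, RNA can disappear either by digestion or by staying in the channel, and comparison with stock cannot separate the two.

Could retention be large enough to matter? Polyethyleneimine is positively charged at pH 7.9 and binds RNA strongly, and attaching enzyme is unlikely to mask all of that charge. The 10.6 pmol of 60-mer weighs about 0.2 μg, or roughly 0.18 μg per cm² of surface. That is of the same order as a single adsorbed layer of nucleic acid. The gap between 80% and 50% amounts to only about 3 pmol, or 0.05 μg per cm². In 60 seconds, this RNA diffuses roughly 100 μm, so it has ample opportunity to meet a pillar or wall. Adsorption could therefore explain the whole gap, and possibly most of the decrease. Agreement among three fresh devices does not help, because each offers a fresh, unsaturated surface.

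She should run the same RNA through identically coated channels carrying inactive XRN1, or pass a 5′-hydroxyl version, which XRN1 digests poorly, through active devices in the same buffer. An enzyme-free channel is also informative, although its exposed coating may bind more RNA. Measuring released nucleoside monophosphates by LC-MS, with a recovery check, would establish digestion directly. If intact RNA is poorly recovered, she should block or replace the coating and repeat the comparison.

The likeliest explanation for the extra decrease is RNA sticking to the polyethyleneimine surface. The 80% figure cannot be read as 80% digestion or as evidence that immobilisation improves XRN1.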